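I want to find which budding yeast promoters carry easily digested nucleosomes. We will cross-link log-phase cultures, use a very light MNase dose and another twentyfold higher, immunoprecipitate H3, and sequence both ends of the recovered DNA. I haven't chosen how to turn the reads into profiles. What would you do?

Many would worry about footprints from other promoter proteins, but your H3 pull-down addresses that. The delicate step is deciding which material counts as good. Standards drawn from well-behaved samples exclude real cases that don't resemble them. Root DNA with dreadful absorbance ratios, for instance, can amplify fungal targets perfectly well, and a purity cutoff wastes it.

Here the tempting standard is nucleosome length. Fragile particles are cut internally even at your low dose, so their promoters would look bare. Including every length doesn't help, because intact nucleosomes overwhelm the short pieces.

Make your primary profile from the light digest's fragments under 140 bp, overriding any software default that drops them. Express it as counts per million of those short fragments alone, and do likewise for the heavy digest. Take candidates with at least five fragments, favour those in mononucleosomal troughs, and confirm that their signal falls at the higher dose.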